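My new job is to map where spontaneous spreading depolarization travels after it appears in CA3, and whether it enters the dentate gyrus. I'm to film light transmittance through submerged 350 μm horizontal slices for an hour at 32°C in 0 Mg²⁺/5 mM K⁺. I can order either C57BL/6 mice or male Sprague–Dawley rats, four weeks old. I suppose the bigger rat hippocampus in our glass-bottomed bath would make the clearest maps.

Before worrying about clarity, I need a wave to film. Those rats would give me seizure-like events and hardly any waves, if any, even with perfusion on both sides. Mice in our bath, fed from above only, would give a wave in around 20% of slices. Adding flow beneath brings that to around 80%, which is worth having a support mesh in the picture. I'll usually get a single wave and can't predict when, so the camera must run all hour. I'm ordering the mice and fitting a dual-flow chamber.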